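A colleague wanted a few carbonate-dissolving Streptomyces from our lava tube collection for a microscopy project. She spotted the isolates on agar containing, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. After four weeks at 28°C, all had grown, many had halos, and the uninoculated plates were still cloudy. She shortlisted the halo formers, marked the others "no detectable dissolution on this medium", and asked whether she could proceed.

Glucose in minimal agar can stop cave Streptomyces from clearing carbonate, even though it helps them do so on dilute nutrient agar. A screen therefore risks overlooking most dissolvers when all its plates contain sugar, and the remedy is to run minimal carbonate agar with and without it.

Her recipe contains no added sugar, so that source of false negatives is absent. She has already used the preferred primary medium. She also allowed the full incubation, confirmed growth separately from clearing, and showed that the agar stayed cloudy by itself. The plates can be read at face value.

A few of the remaining isolates might clear if given glucose, but she needs only some working dissolvers, and her wording for the others claims no more than she observed. There is no reason to repeat the screen.

She should go ahead with the shortlist, keep the recipe and its asparagine nitrogen source with her records, and describe the chosen isolates as able to dissolve calcium carbonate in the laboratory.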